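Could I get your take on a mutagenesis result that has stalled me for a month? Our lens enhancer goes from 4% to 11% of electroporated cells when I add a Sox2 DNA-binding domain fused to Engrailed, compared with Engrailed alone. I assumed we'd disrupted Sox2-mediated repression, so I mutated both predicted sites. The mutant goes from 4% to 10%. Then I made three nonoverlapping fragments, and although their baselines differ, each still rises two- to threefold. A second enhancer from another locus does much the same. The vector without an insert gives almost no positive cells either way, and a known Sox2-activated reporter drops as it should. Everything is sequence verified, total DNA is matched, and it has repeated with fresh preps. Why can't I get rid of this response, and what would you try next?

There may be no specific response to remove. An Engrailed fusion can raise even unrelated enhancers a few-fold over Engrailed alone, and your nearly silent empty reporter couldn't reveal that. The cause is uncertain: the fusion may promote differentiation or boost active reporters generally. Alternatively, Engrailed alone depresses your baseline.

Pause the mutagenesis and measure that background. Run your enhancer beside a moderately active one from an unrelated cell type, in the same backbone and not controlled by Sox2. Compare empty expression vector, Engrailed alone, the fusion and a DNA-binding-dead fusion. If only Engrailed alone is low, switch controls. Resume mapping only if your fold change clearly exceeds the unrelated enhancer's in two independent experiments. Otherwise, report it as indistinguishable from background.

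Stain the same samples for Prox1 or a crystallin, plus EdU. Shifted proportions with unchanged activity within each population would indicate a fate change.

If that's inconclusive, harvest earlier and try Sox2 knockdown, since background could hide a modest real response. An Engrailed fusion should repress its direct targets, so a rise already suggests something indirect.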